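What does your sample do while you are away? The enzyme ACE2, secreted by cultured insect cells, loses its purification tag before harvest, probably through its own protein-trimming activity. Little is captured, and expression seems to have failed even though the protein was made normally.

Lipid chemists meet something similar. An epoxide formed from a plant fatty acid apparently survives extraction, only to react slowly with the methanol in which it is stored. The analysis misses it and finds two new compounds instead. In both cases, an apparently uneventful interval removes the very form being sought.

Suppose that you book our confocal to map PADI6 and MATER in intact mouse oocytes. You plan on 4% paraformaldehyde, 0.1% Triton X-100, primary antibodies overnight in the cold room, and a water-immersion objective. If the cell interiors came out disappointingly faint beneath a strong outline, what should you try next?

Look first at the longest step, where anything not fully immobilised has most opportunity to change. The cold-room night is your equivalent of the culture period or the methanol storage. Interior signal is what disappears, and the outline is what arises in its place. Unlike those chemical changes, this is probably a migration of incompletely fixed protein, so the thing to alter is the timetable. If you blamed penetration and incubated for longer, you would supply more of the likely cause.

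In these cells, long incubations can generate a false cortical ring that persists even with 5% Triton. A night in buffer before staining can do it too. We advise fixing fresh cells for 30 minutes, permeabilising in 0.5% Triton for 30 minutes, and washing three times for five minutes. Give each antibody one hour at room temperature, and mount that day. Results elsewhere are mixed, so bring us a second slide, held overnight before the same stain, and compare intensity profiles across the cells.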